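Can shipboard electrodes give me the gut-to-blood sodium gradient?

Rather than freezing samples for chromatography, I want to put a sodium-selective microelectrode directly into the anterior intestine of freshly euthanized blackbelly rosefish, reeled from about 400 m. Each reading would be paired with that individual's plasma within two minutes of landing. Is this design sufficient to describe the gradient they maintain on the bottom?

No, because even a perfect electrode reads the fluid present after the ascent. At that point anterior Na⁺ is upwards of three times its level in recovered rosefish. Pairing won't cancel this, and the blood differs too, with higher plasma osmolality on deck. The gut difference likely reflects seawater coming in during capture, but the mechanism hasn't been pinned down.

Repeat your paired readings on fish kept at 6°C with daily water changes. Work through them over some weeks until the readings stabilise, and use that level for the resting gradient. Its resemblance to the gradient in fish feeding on the bottom is untested.

Also run resting and towed groups of recovered, equally fasted fish, with non-absorbed tracer in the water for both. Match the tow to your ascent's length and temperature rise, measure immediately, and save fluid for tracer and Mg²⁺ assays.

If towed fish gain tracer and Na⁺ while Mg²⁺ drops, adopt the recovered gradient as your baseline. If they are unchanged, report deck and recovered gradients and assign neither to the seabed.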